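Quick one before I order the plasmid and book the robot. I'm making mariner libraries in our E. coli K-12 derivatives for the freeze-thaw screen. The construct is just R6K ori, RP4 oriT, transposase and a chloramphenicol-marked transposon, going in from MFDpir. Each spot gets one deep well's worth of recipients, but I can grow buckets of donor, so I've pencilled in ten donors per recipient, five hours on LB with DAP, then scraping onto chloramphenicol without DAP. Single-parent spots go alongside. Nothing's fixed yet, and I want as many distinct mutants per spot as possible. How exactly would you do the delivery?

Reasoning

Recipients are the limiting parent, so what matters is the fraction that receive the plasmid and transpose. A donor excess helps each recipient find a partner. But that treats the number of recipients as fixed, which assumes that mating is harmless however often it happens. What stops it after the first transfer? Natural RP4 brings along trbK, an entry exclusion gene. This minimal construct does not, so each cell remains exposed to the surrounding donors.

It takes experiments to say what follows, and the data so far are limited. Repeated mating can kill E. coli recipients, and ten donors each for five hours can reduce the absolute number of mutants. This is lethal zygosis, and single-parent spots cannot show it. Expressing trbK from the delivered DNA protects recipients and can raise yield substantially, although the gain depends on strain and conditions.

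I would therefore order the plasmid with trbK inside the transposon, under a promoter and ribosome binding site active in K-12. Leaving it only in the donor would not help. Because it persists in that position, check for an effect on freeze-thaw fitness.

For delivery, spot washed cells on LB with DAP for five hours, then wash and select without DAP. Pilot 1:1 and 10:1 with and without trbK, counting total recipients against a donor-free spot as well as resistant ones. Survival that falls with donor excess and recovers with trbK confirms the problem. Give the robot the condition yielding the most distinct insertions per spot.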